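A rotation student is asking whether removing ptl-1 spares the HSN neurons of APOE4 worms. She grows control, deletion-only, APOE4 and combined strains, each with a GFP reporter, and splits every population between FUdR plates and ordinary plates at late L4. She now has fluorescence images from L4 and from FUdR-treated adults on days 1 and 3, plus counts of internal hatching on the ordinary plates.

**Which feature should she compare, and how?**

She should compare day 3 proximal axon paths. A direct ventral run is normal, as is an anterior run with one ventral turn. Extra right angles, atypical diagonals and forward hooks are abnormal, even in unbroken axons. She calculates abnormal over scored axons and applies a chi-squared test. Soma size and brightness are unsuitable because the deletion alters both without increasing internal hatching.

**How can she tell whether a hooked axon reflects adult dysfunction or faulty guidance?**

She checks timing and behavior. Nearly all L4 axons should look normal, genotypes should be similar on day 1, and somas should sit in their usual place. Day 3 scores should then order the strains as internal hatching does. That check matters because the evidence is from one laboratory and concerns populations only.

**What should she do with beaded, blebbed or invisible neurons?**

She counts them separately and blind, since they can track dysfunction but do not always appear. APOE4 and the deletion each weaken GFP, so apparent loss needs confirmation by differential interference contrast.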